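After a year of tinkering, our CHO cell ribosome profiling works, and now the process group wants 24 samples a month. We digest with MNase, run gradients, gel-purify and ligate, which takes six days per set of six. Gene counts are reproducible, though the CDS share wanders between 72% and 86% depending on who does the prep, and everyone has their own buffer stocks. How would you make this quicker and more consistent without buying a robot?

I'd replace the gradients and standardise the digest, which is the likeliest source of your CDS drift.

1. Make shared, single-use buffer aliquots and titrate one large MNase lot. Fix RNA input, volume, salt, calcium (typically 5 mM), temperature and time, then stop with EGTA. Higher salt or milder digestion can preserve 3′UTR fragments, lowering the CDS share. This varies between labs, so check whether your low-CDS preps have extra 3′UTR reads.
2. Pellet through 1 M sucrose cushions. Sephacryl S-400 columns are quicker, but can carry more rRNA.
3. Keep one footprint gel, cutting between the same markers every time.
4. Ligate barcoded linkers with UMIs, then pool before depletion and reverse transcription, as in McGlincy and Ingolia's 2017 protocol.

Two batches of twelve, at roughly four or five days each, should be realistic. First compare old and new methods on split lysates, then include a frozen reference lysate in every batch to expose operator drift.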